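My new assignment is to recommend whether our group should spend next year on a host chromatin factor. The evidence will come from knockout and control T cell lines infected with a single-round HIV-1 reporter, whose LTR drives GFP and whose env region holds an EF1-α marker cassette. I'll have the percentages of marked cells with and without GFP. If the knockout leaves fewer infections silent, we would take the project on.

My recommendation depends on why the control cells are silent in the first place. That marker falls between the tat/rev coding exons, where it can cut the supply of Tat and Rev. I might be studying silence imposed by the vector, and a factor that matters could look irrelevant.

Published findings are not uniform across labs, so reading more won't settle it for our construct. I'll put the reporter and its unmodified parent into parallel transfections and quantify spliced tat, rev and their combined signal against gag by RT-qPCR. Comparable values clear it for use. Much lower ones mean I reposition the marker beyond the second coding exons and run the assay again before infecting anything.

There is also a way to get a false yes. If the knockout is simply easier to infect, its higher effective dose could reduce the latent fraction. I'll titrate the reporter on both lines and graph the active share against overall infection.

I'll recommend the project if the knockout stays more active at matched infection with a reporter that passes the RNA check. If the curves overlap, I'll advise against it.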